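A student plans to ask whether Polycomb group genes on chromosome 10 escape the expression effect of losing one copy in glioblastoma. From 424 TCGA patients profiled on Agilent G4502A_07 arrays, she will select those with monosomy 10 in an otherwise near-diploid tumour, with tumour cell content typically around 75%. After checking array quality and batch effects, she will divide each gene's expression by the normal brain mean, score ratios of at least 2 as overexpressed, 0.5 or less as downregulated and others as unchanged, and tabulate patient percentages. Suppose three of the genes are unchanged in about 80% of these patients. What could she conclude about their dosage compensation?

Start with what an entirely uncompensated gene would look like. Tumour cells with one copy make half the normal amount, and the remaining 25% of cells make the full amount. Assuming similar RNA contributions per cell, the ratio is 0.75 × 0.5 + 0.25, or about 0.63. That falls inside her unchanged category. Even a pure tumour would only just reach the 0.5 cutoff.

On a log2 scale, the expected value is −0.68 and the cutoff is −1. With a plausible between-patient standard deviation of roughly 0.4, about a fifth of patients would cross the cutoff and 80% would be called unchanged, which is just her supposed result. Normal brain also differs from tumour in cell composition and proliferation, which can shift Polycomb expression by more than the dosage effect itself.

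She could therefore conclude nothing about compensation from those percentages, since they are compatible with none at all. She should compare continuous expression between monosomic tumours and those retaining both copies, matched for subtype as far as possible and adjusted for purity. Ratios near 0.63 would indicate a full dosage effect, while ratios convincingly near 1 would support compensation. Other chromosome 10 genes provide a useful benchmark for any compression by the array.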